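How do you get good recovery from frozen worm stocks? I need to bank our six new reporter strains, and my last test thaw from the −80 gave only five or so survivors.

The biggest factor is usually stage, because freshly starved L1s and L2s survive far better than adults or long-starved worms. Use two or three clean 6 cm plates per strain, about a day after the food runs out.

Wash the worms off in S buffer or M9, mix with an equal volume of 30% glycerol in S buffer, and dispense 1 mL per cryovial, swirling as you go since they settle quickly.

- Freeze slowly, at about 1°C per minute, in a closed foam box or cell freezing container at −80°C overnight. Cooling too fast is the next likeliest cause of poor survival.
- Thaw in your hand just until melted, then pour onto a seeded plate beside the lawn. Allow two or three days before judging.
- Make five or six vials per strain and test one after a week. Expect dozens to hundreds of survivors, and keep the strain growing until it passes.
- Store vials away from the freezer door, with a backup in liquid nitrogen or a second freezer.

If any reporters are extrachromosomal, start the plates with plenty of marker-positive adults and confirm that survivors transmit the array. Should recovery stay poor, make fresh solution and freeze N2 alongside to separate a method problem from a sensitive strain. Trehalose-DMSO freezing medium is a good fallback.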